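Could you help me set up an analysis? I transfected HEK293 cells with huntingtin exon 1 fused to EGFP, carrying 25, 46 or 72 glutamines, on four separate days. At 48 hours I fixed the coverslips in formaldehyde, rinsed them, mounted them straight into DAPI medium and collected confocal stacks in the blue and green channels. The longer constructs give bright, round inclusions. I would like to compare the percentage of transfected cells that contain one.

Inclusion counts need extra care when the signal comes from an antibody. One clone may outline or miss an inclusion that another labels throughout, and a second epitope is then needed before counting. Your coverslips went straight from fixation to mounting, so the green signal is EGFP's own fluorescence. Epitope availability plays no part, and an ordinary count is the right approach.

1. Check that the stacks span whole cells and share acquisition settings. Inclusions are much brighter than diffuse protein, so you may need a low exposure for inclusions and a higher one for recognizing transfected cells.

2. Code the file names so that the scorer cannot tell the constructs apart. Use fields chosen without regard to inclusions.

3. Identify cells by their DAPI nuclei, and apply one rule for excluding those cut by the image border.

4. Call a cell transfected if its green signal exceeds the background of untransfected cells. Include cells whose only visible signal is an inclusion, since aggregation can deplete the diffuse pool.

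5. Define an inclusion by a minimum intensity and size. Use the 25-glutamine cells as your diffuse reference, check the rule by eye on a few fields, and then hold it constant.

6. For each construct and day, divide the number of transfected cells with at least one inclusion by the total number of transfected cells, and multiply by 100.

7. Plot the four values for each construct and compare them with day as a blocking factor. The independent transfections are your replicates.

8. Check that expression and cell density are broadly comparable, because higher expression promotes aggregation and detached cells go uncounted.

Report the result as the percentage of EGFP-positive cells with a visible inclusion at 48 hours. No additional staining is needed to answer your question.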